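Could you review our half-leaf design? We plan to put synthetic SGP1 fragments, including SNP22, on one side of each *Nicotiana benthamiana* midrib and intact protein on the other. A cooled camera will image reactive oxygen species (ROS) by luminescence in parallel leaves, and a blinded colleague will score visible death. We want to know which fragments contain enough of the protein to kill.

Pairing and imaging will not prevent a misleading negative here. Free SNP22 triggers ROS without obvious death, yet kills when fused to His-tagged maltose-binding protein. Before calling a ROS-active fragment too short, try 1, 10 and 50 µM alongside intact protein and a solvent-matched inactive peptide. If it remains nonlethal, put the identical residues on that carrier and infiltrate at 1 µM, with identically purified carrier across the midrib. If only the fusion kills, use fusions for your death map and peptides for ROS imaging.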